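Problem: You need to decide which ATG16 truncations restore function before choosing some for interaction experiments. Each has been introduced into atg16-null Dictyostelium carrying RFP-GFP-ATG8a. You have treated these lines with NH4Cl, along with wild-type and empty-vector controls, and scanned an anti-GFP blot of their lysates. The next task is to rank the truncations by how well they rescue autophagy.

This reporter has two fluorophores, which can stay joined after ATG8a is digested. Free GFP may be undetectable, so ranking by the 27 kDa band could make every rescue look like a failure. Measure RFP-GFP near 54 kDa and intact reporter near 70 kDa, subtract background, and rank identically treated lines by RFP-GFP / (RFP-GFP + intact reporter). Rescue moves this fraction toward the wild-type value. Evidence for the pattern is limited to one construct and treatment, so first confirm that your 54 kDa band binds anti-RFP and weakens in the empty-vector mutant.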